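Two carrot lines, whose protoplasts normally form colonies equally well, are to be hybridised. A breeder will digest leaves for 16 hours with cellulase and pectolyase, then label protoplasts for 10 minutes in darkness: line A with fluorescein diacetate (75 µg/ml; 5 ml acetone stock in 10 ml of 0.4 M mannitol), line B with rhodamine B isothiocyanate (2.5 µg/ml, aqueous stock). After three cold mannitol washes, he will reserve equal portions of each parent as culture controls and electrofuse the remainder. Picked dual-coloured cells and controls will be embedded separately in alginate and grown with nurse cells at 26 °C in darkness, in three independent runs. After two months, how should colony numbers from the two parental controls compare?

A protoplast has no wall, so it needs an intact plasma membrane and osmotic support to survive, rebuild its wall and divide. Could labelling compromise that? Ten minutes in darkness with either dye is normally tolerated, but the solvent matters here. Adding 5 ml of acetone stock to 10 ml of mannitol exposes line A to roughly one-third acetone by volume, whereas vital staining normally uses about 1% or less. That much acetone disrupts membranes within minutes, and it also dilutes the mannitol to about 0.27 M. Neither washing nor nurse cells can rescue lysed protoplasts. Line B receives its dye in water and escapes this damage.

Line A should therefore give few or no colonies in all three runs, while line B should give roughly its usual number. Viable hybrids are also unlikely, because the same damaged A cells go into the fusion. The breeder should check whether 5 µl was intended, use a concentrated stock that keeps acetone below about 1%, and confirm viability before fusing.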